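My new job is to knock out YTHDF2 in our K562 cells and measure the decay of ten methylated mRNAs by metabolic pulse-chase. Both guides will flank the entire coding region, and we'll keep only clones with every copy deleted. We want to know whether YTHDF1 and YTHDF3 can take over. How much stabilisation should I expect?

A truncated but active protein would be the standard worry, but there will be no coding sequence left to make one.

I'm less comfortable that we've taken the cell's inventory from the genome. A cultured stock needn't express every gene it carries, and its subclones will generally share whatever it lacks. Without YTHDF2 at the outset, I'd find no stabilisation and dismiss the protein. Without one of its relatives, I might find a lot and conclude that the family compensates poorly.

For K562 this is only a suspicion. It can happen with FASTKD2 in HAP1 cells, and even there laboratories disagree. Still, I can't predict a size until I know what our cells contain.

Before buying guides, I'll assay all three YTHDF members in our stock by RT-PCR and with paralog-specific antibodies, beside a line known to express each, so that a blank lane means something. No YTHDF2 means changing lines. A missing relative means restoring it in parent and knockout, or limiting my claim to the one present. After editing I'll measure all three again, since the remaining proteins may go up or down.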